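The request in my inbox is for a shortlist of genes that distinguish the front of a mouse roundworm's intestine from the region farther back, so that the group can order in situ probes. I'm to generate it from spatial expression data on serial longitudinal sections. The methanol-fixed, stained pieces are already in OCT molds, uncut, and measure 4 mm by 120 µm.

That shortlist depends on sampling comparable depths at both ends. A worm frozen askew could show gut at one end and muscle at the other, mimicking regional expression even in a squared block. So I should re-embed first: plane some OCT on the chuck, rest the cold, cleaned piece flat along it, add chilled OCT, and freeze immediately. Keeping the head angle and chuck rotation unchanged makes the worm parallel to the cut. With little evidence on RNA effects, I'll check integrity on extras with and without this handling.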